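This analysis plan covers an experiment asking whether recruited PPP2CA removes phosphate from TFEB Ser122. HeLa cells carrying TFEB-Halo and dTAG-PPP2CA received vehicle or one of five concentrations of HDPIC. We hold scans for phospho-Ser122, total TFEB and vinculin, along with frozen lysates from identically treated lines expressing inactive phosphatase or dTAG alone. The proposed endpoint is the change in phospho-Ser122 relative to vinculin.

The proposed endpoint would count lost protein as removed phosphate, because chloroalkane bridges can deplete TFEB-Halo dose-dependently without shifting it. We will therefore report abundance (whole TFEB smear/vinculin) separately from phosphorylation (phospho-Ser122/total TFEB) in all three lines, after checking that expression is matched.

Only a downshift or reduced phosphorylation ratio requiring both compound and active enzyme will count as dephosphorylation. Fading in every line will be classed as depletion. Depletion alone will trigger fresh validation with bromoTAG, dTAG and non-covalent BDPIC, through which the same phosphatase can dephosphorylate TFEB rapidly.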